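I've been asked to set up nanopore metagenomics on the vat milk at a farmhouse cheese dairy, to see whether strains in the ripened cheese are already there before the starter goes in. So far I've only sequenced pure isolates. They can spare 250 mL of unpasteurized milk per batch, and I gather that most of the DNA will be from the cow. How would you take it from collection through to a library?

I'd pellet the bacteria, deplete cow DNA with saponin and nuclease, and make a PCR-barcoded library. Culture some milk too, because strains that dominate ripened cheese may start too rare for metagenomics to detect.

- Collect from the stirred vat before any starter or whey goes in, keep on ice and process that day. Reserve 10 mL for culture, and avoid freezing, which exposes bacterial DNA to the nuclease.
- Add sodium citrate to 2%, or EDTA (pH 8.0) to 30 mM, to disperse casein. Do this before the first spin, or casein packs around the cells in a clot that is harder to clear and may hinder host depletion. Spin at 6,000 g for 20 minutes at 4 °C. Remove the cream, wipe the walls and wash twice in PBS, since leftover chelator inhibits the nuclease.
- Resuspend in 1 mL of PBS with 0.1% saponin as a starting point. After 10 minutes, pellet and digest with Benzonase or HL-SAN in the appropriate magnesium buffer for 30 minutes at 37 °C. Wash twice with EDTA present.
- Lyse with lysozyme and mutanolysin for an hour at 37 °C, then proteinase K and brief bead beating. Purify on magnetic beads, elute in 15 µL and measure by Qubit.
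- Expect nanograms at best. The Rapid PCR Barcoding Kit takes 1 to 5 ng and gives reads of a few kilobases. Start with three or four milks per R10.4.1 flow cell.

Practise on one batch, comparing bovine and 16S qPCR before and after depletion, and carry a blank throughout. If you choose EDTA, check it against citrate on that batch, since it may make Gram-negatives more sensitive to saponin. If bacterial losses are heavy, reduce the saponin or try MolYsis. If you get a few hundred nanograms, use native barcoding for longer reads.

For the cultures, plate on M17, MRS and salted milk plate count agar, then sequence isolates or plate sweeps. Assemble genomes from the matching cheese and compare the milk reads and isolates at SNP level. Sequence the starter too, so you can exclude its strains. A match in vat milk could also come from equipment biofilm, and a missing strain may simply be below detection.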